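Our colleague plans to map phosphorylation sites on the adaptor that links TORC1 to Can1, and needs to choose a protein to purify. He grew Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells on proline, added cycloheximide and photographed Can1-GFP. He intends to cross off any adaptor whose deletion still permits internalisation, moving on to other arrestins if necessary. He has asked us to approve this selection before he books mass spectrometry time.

These images cannot safely choose his target. Cycloheximide given to proline-grown cells is expected to internalise Can1 even in the triple mutant. His rule would therefore discard Bul1 and Bul2, the very proteins required on ammonium. Why proline has this effect is unknown, and the evidence is slim, so he should keep the images for comparison with the following repeat.

He should regrow the panel, adding an Rsp5-deficient control, in pH 6.1 buffered minimal medium whose only nitrogen source is 10 mM ammonium sulfate. Giving up the low baseline is harmless, as cycloheximide drives TORC1 higher still. Any auxotrophies need genetic complementation, and arginine, lysine and histidine must be absent. Substrate transport could otherwise steer him towards purifying Art1.

Next he should express Can1-GFP from a galactose-inducible promoter, add 3% glucose, and an hour later begin a three-hour treatment with 50 µg/mL cycloheximide. Untreated cultures provide the reference, while 5 mM arginine shows that the Art1 route works.

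For scoring, two concentric ellipses should bracket each cell's plasma membrane. Mean intensity in that ring divided by mean intensity inside it falls with endocytosis. An adaptor earns a place on his list if deleting it prevents the fall and removes the faint, slow-running ubiquitin conjugates on a 30-minute immunoblot. A rapamycin-sensitive Npr1 shift will establish that TORC1 was stimulated. Vacuolar signal alone is weaker evidence, because the drug may impair recycling too.

Bul1 and Bul2 are the likely targets, and he should purify them under the conditions in which he demonstrates the requirement. If the phosphorylation work needs a proline baseline, he should stimulate with ammonium and confirm adaptor dependence in ypt6Δ cells, where return to the surface will not mask endocytosis. We recommend booking the instrument after that is settled.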